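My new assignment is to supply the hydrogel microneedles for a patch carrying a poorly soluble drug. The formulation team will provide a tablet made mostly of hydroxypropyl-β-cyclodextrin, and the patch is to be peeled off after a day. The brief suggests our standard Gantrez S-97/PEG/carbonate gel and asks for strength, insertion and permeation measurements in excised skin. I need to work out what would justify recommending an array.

The words that matter are "mostly of hydroxypropyl-β-cyclodextrin." With olanzapine tablets containing around 80% or more of it, our standard gel leaves its tips in excised pig skin after 24 hours. The same needles pass dry tests and survive beneath glucose, so the measurements in my brief could all look fine while the patch fails on removal.

That is established for one recipe with one drug. I have no grounds to think that another drug, somewhat less cyclodextrin or leaving out the carbonate would get me around it. Perhaps the cyclodextrin weakens the network, or perhaps a very swollen gel just rips. Those are guesses, and I can choose a material without settling them.

First, I'll make PVA/PVP arrays, since they stay whole under those olanzapine tablets. By weight, I need 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid in water. I'll cast, dry and then crosslink at 130 °C for three hours. Their lower swelling doesn't put me off, because it costs nothing in olanzapine delivery. Nor will I request a glucose formulation, which delivers no detectable olanzapine.

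Second, I'll confirm penetration with the usual dry tests.

Third, I'll try the gel with our actual tablet. Five arrays get that tablet and five get glucose, all in excised skin over buffer at 37 °C for the entire day. I'll note whether the tablets dissolve, pull every array off with the same motion, and use the microscope to count missing tips and pieces left in the skin.

If tips detach under our tablet, I'll try another gel and repeat. If they detach under glucose too, I'll also go over my curing, the swelling and my handling. If our tablet dissolves and every needle comes back whole, I'll recommend that gel and tablet together and start the permeation work.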